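Cartridges of DNA-coated beads are designed to pick lead out of a mixture. In dilute buffer, however, the backbone and support catch several metals regardless of sequence. Loading and washing in magnesium chloride improves selectivity, probably by occupying those sites. In general, what a solid retains can greatly exceed what it specifically captures.

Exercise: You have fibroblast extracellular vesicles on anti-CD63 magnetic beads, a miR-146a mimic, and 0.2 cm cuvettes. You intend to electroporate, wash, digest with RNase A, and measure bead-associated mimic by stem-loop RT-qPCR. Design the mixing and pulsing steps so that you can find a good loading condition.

Solution: A trace substance will again meet abundant weak binding sites, and whatever they hold will be measured. The beads match the cartridge, and the mimic matches the metal. Adsorbed mimic partly resists cleanup, so even unpulsed samples read high, and a useful setting could be rejected as no better than the control.

A competitor helps here too, but it is RNA, and prolonged washing only loses vesicles. Suspend the beads in half the final buffer volume with 25 µg/mL poly(A). After five minutes, add the remaining buffer and mimic to 10 ng/µL, leaving the carrier present. Verify that this lowers the unpulsed reading. Then apply 0, 200 and 600 V, giving 0, 1 and 3 kV/cm, and expect the last to load most.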